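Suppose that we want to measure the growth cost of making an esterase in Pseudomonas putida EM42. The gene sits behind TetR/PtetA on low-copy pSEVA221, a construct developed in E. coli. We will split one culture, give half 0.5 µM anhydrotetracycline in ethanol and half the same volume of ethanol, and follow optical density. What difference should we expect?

Ethanol might affect growth, but both halves receive it equally. The weaker point is that the reference cells still carry the gene and are merely assumed to keep it silent. Repression is seldom complete, and what escapes can burden a cell. Bacteria carrying a repressed, hyperactive DNA-moving enzyme can die out before induction, probably because it is made anyway.

If our untreated half makes esterase, the growth gap will shrink, and a costly protein may look free.

Indeed, we may see no gap. Although well regulated in E. coli, this cassette can be almost fully on in EM42-derived cells, giving about 1-fold induction for unknown reasons. Other labs' Tet results are mixed, so check first. Put GFP in the identical cassette and backbone, and run cytometry in both hosts after two hours with and without inducer, beside empty-vector cells. If the P. putida peaks are bright and overlapping, measure the growth cost against empty vector instead.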